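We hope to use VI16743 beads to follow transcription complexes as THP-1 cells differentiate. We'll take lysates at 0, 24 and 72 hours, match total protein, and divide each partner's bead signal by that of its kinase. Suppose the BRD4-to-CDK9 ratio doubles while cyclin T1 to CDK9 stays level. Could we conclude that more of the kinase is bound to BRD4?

Your ratio measures association only if the kinase is the partner's sole way onto the beads. Whenever a bait can catch both proteins separately, their ratio changes with the availability of either, even if they never touch.

Here the numerator probably includes BRD4 held by the inhibitor itself. More BRD4 in the lysate, or more of it with vacant bromodomains, could double the ratio, and you would report complex assembly that hadn't occurred. Steady cyclin T1 doesn't exclude this.

Kinase-inhibitor beads of quite different chemistries, yours included, collect BRD2, BRD3 and BRD4 as a group, although the first two lack the motif that recruits CDK9. Regard all three as putative direct binders, regardless of the CDK9 beside them or whether the ligand resembles acetyl-lysine.

At each time point, measure the three in the input and on the beads. Then compete with rising doses of a selective CDK9 inhibitor and, separately, a BET bromodomain inhibitor. BRD4 that survives removal of CDK9 but yields to the BET inhibitor is probably bound directly. Count only the portion that leaves with CDK9 as evidence of association.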